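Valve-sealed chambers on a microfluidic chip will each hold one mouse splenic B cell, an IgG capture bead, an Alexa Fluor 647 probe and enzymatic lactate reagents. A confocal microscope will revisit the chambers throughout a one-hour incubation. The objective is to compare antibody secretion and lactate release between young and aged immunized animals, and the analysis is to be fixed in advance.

Include a parallel chip without lactate reagents, and check for probe fading before calculating secretion. In droplets, the MAK064 kit fades this dye around roughly 10–60% of mouse splenic B cells, so chambers warrant testing.

Compute each whole chamber's percentage loss from first to dimmest later frame. Flag losses above the median plus three standard deviations of occupied kit-free chambers. Treat flagged IgG as unmeasurable while retaining lactate, because exclusion in droplets favors lower release. If fading appears, base the age comparison of IgG on the kit-free chip.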